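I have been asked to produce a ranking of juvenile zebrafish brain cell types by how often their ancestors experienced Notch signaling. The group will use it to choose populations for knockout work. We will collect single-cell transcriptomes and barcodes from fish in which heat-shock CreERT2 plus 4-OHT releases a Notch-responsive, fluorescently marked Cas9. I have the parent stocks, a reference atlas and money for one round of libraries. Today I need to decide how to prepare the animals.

My ranking will treat intact barcodes as evidence against Notch history, but barcodes also stay intact when Cas9 was never unlocked. Thorough induction therefore comes first. With one shock I should expect only about a fifth edited, and three at long intervals would add little, probably because CreERT2 appears briefly each time. Many mild pulses in continuous drug should get me closer to four fifths without appreciably more deaths.

1. I will heat embryos at 8 hours post-fertilization (hpf) to 37°C for 35 minutes.
2. They will spend the night in 10 µM 4-OHT at 28.5°C.
3. At 24 hpf, I will pipette barcode carriers into separate PCR tubes, each with 100 µl of 10 µM 4-OHT in embryo medium.
4. I will run the decisive step, 16 thermocycler cycles of 25 minutes at 37°C followed by 45 minutes at 28.5°C, without lid heat. That needs about 19 hours.
5. After the fourth cycle, I will exchange the drug.
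6. Near 48 hpf, the embryos will move to dishes of 10 µM 4-OHT for four hours at 28.5°C.
7. I will wash them and rear the fluorescent ones.

The evidence behind this schedule is thin, so a pilot comes before libraries. On day three I will amplify head barcodes, look for shifted bands and quantify by sequencing. Controls will be single-shock siblings and siblings cycled without 4-OHT, the latter expected to be unedited. I will score survival through day six. A Notch inhibitor kept on throughout induction should reduce editing, and tissue with little promoter activity should show few edits.

I will also track fluorescence to date the recording window, which may close after four or five days. Cycling produces longer deletions and could leave about a fifth of barcodes unmappable, so I will retain short products and report that fraction beside the ranking. Matching edits can arise independently, so I will not call them clones.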